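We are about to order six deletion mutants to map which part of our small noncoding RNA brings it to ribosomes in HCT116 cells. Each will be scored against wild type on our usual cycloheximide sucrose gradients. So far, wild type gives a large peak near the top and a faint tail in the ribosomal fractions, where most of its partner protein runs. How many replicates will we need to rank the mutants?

Establish fixation that retains wild type before choosing a replicate number. It appears to be dissociating from its partner, so your ranking could merely reflect survival during handling, even with light cross-linking. Anticipate roughly 2% formaldehyde for 10 minutes at room temperature, followed by quenching and sonication, which fixed polysomes endure. Evidence for that dose is slim, so compare 0, 0.5, 1, 2 and 3%. Tolerate broader peaks, and select where the 40S-and-heavier share of total RNA signal plateaus, or the highest dose that lyses well. Estimate replicate variability there, and fix every mutant identically.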